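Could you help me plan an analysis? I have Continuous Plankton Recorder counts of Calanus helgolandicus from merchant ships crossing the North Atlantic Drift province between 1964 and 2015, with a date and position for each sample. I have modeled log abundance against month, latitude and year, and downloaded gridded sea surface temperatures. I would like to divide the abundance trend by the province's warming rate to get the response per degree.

Your sampling positions followed commercial routes, which can shift across temperature gradients that latitude and month do not capture. In this province, expect the sampled water to show no warming, or even cooling, which would make your ratio misleading.

Fit temperature = month effect + a × centered latitude + b × year to your gridded product twice: first for the sampled cells and months, weighted like your counts, then for the whole province. Compare both estimates of b and their intervals. If they disagree, drop the ratio and report abundance trends for the sampled locations only.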